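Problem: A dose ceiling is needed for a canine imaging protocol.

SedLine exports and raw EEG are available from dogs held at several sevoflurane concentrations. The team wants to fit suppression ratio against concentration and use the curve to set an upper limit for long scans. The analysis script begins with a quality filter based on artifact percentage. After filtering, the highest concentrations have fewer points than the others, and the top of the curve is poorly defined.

Most people would tighten the filter and refit. That could set the ceiling too high, because SedLine sometimes flags suppressed EEG itself, and removing it understates the drug's effect.

Restore the rejected epochs and review their waveforms beside suppression ratio and muscle activity. Keep nearly flat stretches with little muscle activity and good impedance. Score suppression directly as 100 × suppressed time / total time, including unflagged stretches, which can also be heavily suppressed. Fit with and without exclusions. Flagging is inconsistent and poorly understood, so recheck it for each anesthetic.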